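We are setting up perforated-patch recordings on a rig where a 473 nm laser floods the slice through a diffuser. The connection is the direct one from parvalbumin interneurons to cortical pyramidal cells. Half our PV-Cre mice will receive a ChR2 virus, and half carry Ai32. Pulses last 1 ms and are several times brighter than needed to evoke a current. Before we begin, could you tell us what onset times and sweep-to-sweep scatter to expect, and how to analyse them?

Adding the same delay to every trial moves the mean and leaves the standard deviation untouched: SD(L + c) = SD(L). That holds whichever light source or patch configuration you use. Ai32 may give less ChR2 than the virus, so axons may reach threshold later, but a strong, broad pulse should still fire them dependably. Expect later onsets with Ai32 and about the same low scatter in both groups. Budgeting for doubled jitter would mistake slow activation for unreliable activation.

1. Write down those two predictions separately. Take the size of the delay from pilot cells.
2. Measure irradiance at the slice and match it between groups, along with temperature, blockers and pulse interval. Use a photodiode to establish when the light actually arrives.
3. Wait for access resistance to settle, and accept the same range in both groups, since poor access slows the recorded current.
4. On each sweep, measure L from light onset to current onset with one fixed criterion. Do not average the traces first.
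5. Plot L against sweep number, because drift inflates jitter. A declining amplitude does not necessarily mean that timing has changed.
6. Calculate the mean and standard deviation of L for every cell.
7. Compare the means and the standard deviations in separate Mann–Whitney tests, with confidence intervals. Report latency by expression route.
8. If the Ai32 onsets seem suspiciously late, judge them against a known direct connection recorded with Ai32. Lateness alone does not establish an extra synapse.
9. If jitter is high or responses fail, vary laser power. Improvement with more light suggests marginal stimulation, while persistent scatter should make you consider polysynaptic recruitment.

The evidence for similar jitter comes from one pathway, and lower expression is a presumed explanation. Your pilot cells will show whether the prediction carries over to cortex. Check again if you move to small spots, dim pulses or another opsin.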